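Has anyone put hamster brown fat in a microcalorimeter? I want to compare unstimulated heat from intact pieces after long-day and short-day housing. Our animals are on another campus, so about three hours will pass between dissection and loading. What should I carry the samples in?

Try HEPES-buffered, high-glucose DMEM with stabilized glutamine and 1% bovine serum albumin in a carrier maintained at 37 °C. Mouse brown fat keeps approximately its fresh baseline this way for six hours. On ice, even in preservation buffer, it can lose half despite rewarming, yet still reach normal stimulated output. An agonist test would therefore miss the loss.

Hamster tissue needs its own validation. Arrange one harvest near the instrument, run three-hour-held pieces alongside freshly excised ones, and calculate the held-to-fresh ratio of basal heat per gram with its confidence interval.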